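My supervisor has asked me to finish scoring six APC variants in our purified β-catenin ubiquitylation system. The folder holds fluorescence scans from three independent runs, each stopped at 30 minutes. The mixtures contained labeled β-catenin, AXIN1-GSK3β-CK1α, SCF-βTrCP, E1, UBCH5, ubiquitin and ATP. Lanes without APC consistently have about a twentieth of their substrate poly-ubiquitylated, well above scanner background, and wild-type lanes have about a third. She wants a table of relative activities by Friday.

I should score the existing gels as they stand. Extra bench work would be warranted if the AXIN1-kinase complex were converting much of the β-catenin on its own, since that squeezes all APC variants into a narrow range. The remedy then is to restrain GSK3 in every compared sample, starting near 5 µM CHIR-99021 at 5 mM ATP for half an hour.

Here, though, the references run from a twentieth to a third. That is already more than sixfold, the low end is measurable, and most substrate remains even with wild type. Adding inhibitor could just push my baseline into the noise.

I will use the β-catenin channel, draw one boundary just above the mono- and di-ubiquitylated bands, and divide the signal above it by the lane total to get f. Within each run, relative activity is [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. The table will show means and spread, group indistinguishable variants into tiers, and note that normal activity here does not guarantee normal function in cells.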